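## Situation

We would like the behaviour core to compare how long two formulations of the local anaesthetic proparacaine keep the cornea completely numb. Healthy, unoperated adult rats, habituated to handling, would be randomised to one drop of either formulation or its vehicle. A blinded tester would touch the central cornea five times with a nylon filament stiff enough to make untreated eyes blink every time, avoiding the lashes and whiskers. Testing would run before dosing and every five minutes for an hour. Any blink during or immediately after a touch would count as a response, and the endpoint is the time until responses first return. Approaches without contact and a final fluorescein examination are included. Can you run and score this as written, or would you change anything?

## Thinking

Timing is the first thing to check against your schedule. From general knowledge of proparacaine, I expect numbness within a minute and complete block lasting somewhere around ten to thirty minutes. An hour should cover that comfortably. Testing every five minutes records recovery about two and a half minutes late on average, but similarly in both arms. A difference of a minute or two could be missed, whereas a useful extension of ten minutes would span two intervals.

Could the testing itself alter sensitivity? Thirteen sessions of five touches make 65 contacts, on an eye that may blink and water less while numb. However, your endpoint will probably arrive within the first 15 to 35 contacts, so later irritation cannot affect it. Vehicle animals will show whether the reflex fades with repetition, and fluorescein will reveal appreciable abrasion or drying damage.

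Counting any blink raises the possibility that a spontaneous one ends the measurement early. At a few blinks per minute and perhaps five seconds of scoring per session, coincidence would not be negligible in an untreated eye. Yet surface anaesthesia tends to suppress spontaneous blinking, and an evoked blink follows contact within a fraction of a second, so the relevant rate and window are both smaller. Some noise may remain, but your approaches without contact will expose both chance and visually triggered blinks. Avoiding lashes and whiskers removes the other obvious trigger.

I also considered whether one stiff filament hides partial anaesthesia. It does, because responses can return while sensation is still reduced. That would matter if you wanted time to full recovery, but you asked how long the cornea stays completely numb, and the first response to a reliably effective stimulus matches that question. Healthy, unoperated rats also give little reason to suspect that an absent blink reflects nerve injury or lid weakness, and the baseline test confirms the reflex works.

I am confident that the design measures what you want, and we can run and score it as written.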